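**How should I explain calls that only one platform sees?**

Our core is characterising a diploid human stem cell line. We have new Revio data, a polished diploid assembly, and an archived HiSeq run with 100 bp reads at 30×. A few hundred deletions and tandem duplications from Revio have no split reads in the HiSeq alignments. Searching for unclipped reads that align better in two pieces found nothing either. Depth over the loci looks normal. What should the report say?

**Accepted answer**

For now, say that missing support does not show these junctions to be identical to the reference. In human Illumina data, expect roughly three quarters of unsupported duplications to have distinguishable junctions, typically crossed by very few correct reads. Repeat identity explains more deletions, but far from all. Your normal depth settles nothing, because it counts error-laden reads and reads from other copies.

To assign causes, do the following.

1. **Reconstruct each variant allele.** Use calls separated by at least 4 kb. Sort the Revio reads by allele and make a consensus with 2 kb flanks. Accept it only with exactly one structural variant of the anticipated size, at least three closely matching spanning reads, and no residual variants on that haplotype. A wrong base would make the junction look novel and make good reads look faulty.

2. **Ask what perfect reads could show.** Extract every 100 bp window crossing a breakpoint. Score each against the local reference and against a copy containing only that variant. Expected support (ES) = windows scoring higher on the edited copy / all windows. Under 0.3 is low, and 0.5 or more is high.

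3. **Ask what the HiSeq delivered.** Map its reads to your alleles and count those crossing a breakpoint with zero mismatches and indels. A heterozygous junction at 30× gets about 15 reads before errors. The usual warning level of under five applies at 50×, so calibrate on your supported calls.

4. **Cross the two measures for each variant type.** Low ES means an uninformative junction. High ES with few exact reads suggests poor sequencing. A junction can suffer both problems. Where both values are high, look at alignment and caller thresholds, because ES credits even tiny score gains.

5. **Simulate 100 bp reads at 30× from your assembly.** If sequencing is at fault, nearly everything still unsupported should have low ES.

Report the fraction in every class. The rough proportions above rest on limited human data at isolated, cleanly assembled loci, so trust your own table. These counts cannot separate dropout, base errors and mismapping, or demonstrate GC bias.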